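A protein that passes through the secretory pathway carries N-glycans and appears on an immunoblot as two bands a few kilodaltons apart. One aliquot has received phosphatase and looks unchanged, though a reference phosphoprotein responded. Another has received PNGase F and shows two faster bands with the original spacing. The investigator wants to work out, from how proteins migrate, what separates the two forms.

Band position reflects the polypeptide, its modifications, and their effects on shape and SDS binding. These contributions need not add independently.

Suppose that both forms carry the same glycans but only one carries phosphate. PNGase F then lowers both and preserves the gap. Phosphatase closes that gap only if it reaches the phosphate and the removal visibly alters migration. Glycans or folding might prevent the first condition, and glycans might obscure the second. A reference protein establishes enzyme activity without testing either condition.

Both single digests can therefore fail even when phosphate accounts for the whole separation. The informative quantity is the gap after PNGase F alone minus the gap after both enzymes. The procedure follows from this.

1. Two treatments give four combinations, so split one sample into mock, each enzyme alone, and both. For a secreted protein, split conditioned medium too.
2. Possible obstacles must go first, so denature, counter SDS with nonionic detergent, deglycosylate, and finally add phosphatase with cofactors.
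3. Only the enzymes should vary, so match all handling, with protease inhibitors present and phosphatase inhibitors absent.
4. The products are smaller, so run them together on a gel suited to their size, and measure each pair separately.
5. Closure with PNGase F alone implicates N-glycans. Closure requiring phosphatase implicates phosphorylation. Persistence after complete double digestion favors cleavage, O-glycosylation, or alternative initiation, without excluding resistant phosphate.
6. True conversion conserves protein, so the merged band should contain about both signals, and inactive phosphatase should not produce it. Confirm with site mutants, mass spectrometry, or Phos-tag gels of deglycosylated material.

The mechanism is unsettled and the supporting evidence is narrow, so each protein needs its own test. Phosphate that never affects mobility will remain invisible.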